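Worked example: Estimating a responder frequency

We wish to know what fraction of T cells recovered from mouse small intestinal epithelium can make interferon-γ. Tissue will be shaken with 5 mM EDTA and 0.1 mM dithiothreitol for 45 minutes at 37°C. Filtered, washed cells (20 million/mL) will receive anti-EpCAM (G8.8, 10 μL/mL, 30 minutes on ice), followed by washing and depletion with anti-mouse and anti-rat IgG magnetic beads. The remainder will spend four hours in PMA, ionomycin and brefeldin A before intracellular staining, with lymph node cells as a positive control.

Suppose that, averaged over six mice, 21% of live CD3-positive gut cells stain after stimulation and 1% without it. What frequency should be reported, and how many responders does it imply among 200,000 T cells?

Let's start with what we are subtracting. The stimulated and unstimulated cells share the same isolation, so background staining should largely cancel. Damage to their ability to respond would not cancel, since it lowers only the stimulated value. Nor would the lymph node cells reveal it, as they mainly show that the stimulation and staining work.

Could the antibody and beads cause such damage? The antibody is applied on ice, and we keep the cells that the beads leave behind. Nothing is directed at CD3 or the T cell receptor, and PMA and ionomycin bypass surface signaling anyway. To turn a true 30% into 20%, we would have to silence a third of the responders while leaving them alive. That is implausible for a brief negative selection.

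Next we ask whether we are counting the same population in both tubes. Stimulation can lower surface CD3 and kill some fragile intraepithelial lymphocytes, and those effects would not cancel either. After four hours, however, CD3 usually remains distinguishable, and losses shift the percentage only if they are selective. As a rough illustration, losing a tenth of the responders and no other cells would move 20% to about 18%, which leaves the picture much the same.

Finally, depletion could remove some T cells that carry EpCAM or remain stuck to epithelium. Epithelial cells stain far more brightly, and EDTA and filtering reduce clumps. Such losses would matter more if we were estimating numbers in the intact gut, but our question concerns the recovered cells.

So we take 21% minus 1% and report that about 20% of recovered live CD3-positive cells make interferon-γ in response to PMA and ionomycin. Among 200,000 T cells, that implies about 40,000 responders.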